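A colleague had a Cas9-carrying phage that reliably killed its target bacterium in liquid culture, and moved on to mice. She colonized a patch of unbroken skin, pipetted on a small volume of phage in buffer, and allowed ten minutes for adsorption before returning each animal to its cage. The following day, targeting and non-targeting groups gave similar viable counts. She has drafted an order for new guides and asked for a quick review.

The order should wait until she has changed the vehicle. Her ten minutes may have let the phage attach and inject, but the cells still had to produce Cas9 and guide RNA, and killing needs hours. Her droplet was probably gone in around 15 minutes. Under those conditions, a sound construct can appear inactive even at a multiplicity of infection of 500.

She should gently mix the same dose into sterile hydrogel free of antimicrobials, starting with 10 µL of stock in 40 µL of gel. After confirming that the gel harms neither phage nor bacteria, she should coat the entire patch, leave it wet, and let each mouse recover alone without loose bedding. A pilot should show that moisture lasts as long as killing takes in culture. If it does not, every group needs more gel or a non-absorbent cover.

Non-targeting phage in gel and gel alone are necessary controls, since moisture can itself alter growth. Support for this explanation is limited, and gel may also improve contact. Repeating both phages in buffer alongside will show whether the vehicle makes the difference.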